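How much can a shape tell us about what made it? In bird tissues, a large walled body may be one giant stage of the parasite Leucocytozoon, or a blood vessel crammed with small stages. Naming it on sight overcounts giants and overlooks blocked vessels.

In stained pollen, a round spot may be a viable grain or a blob, probably of leaked cytoplasm. Counting both raises apparent viability. Whenever two things share a form, a tally of that form overstates the one being sought.

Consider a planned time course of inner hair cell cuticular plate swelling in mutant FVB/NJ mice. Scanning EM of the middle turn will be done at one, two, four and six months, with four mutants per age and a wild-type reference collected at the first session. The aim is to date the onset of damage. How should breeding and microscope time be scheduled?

The schedule depends on whether a raised surface has only one possible origin. Pathological swelling corresponds to the giant parasite or viable grain, and normal ageing supplies the imitation. Wild-type FVB/NJ plates can enlarge and show a small knob by about four months, then spread over neighbouring cells by six, while the mice hear well. The planned series could therefore show a late-onset disease that does not exist.

This change is known from one colony, and neither its cause nor its exact onset is established, so no standard correction can be subtracted. Breed wild-type littermates for all four collections, and derive criteria separately at each age and matched position. At four and six months, reserve cochleas from both genotypes and book transmission EM of radial sections. Use these to decide ambiguous bulges, since normal plates stay homogeneous and dense, whereas diseased ones may break up or shift to the cell border.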